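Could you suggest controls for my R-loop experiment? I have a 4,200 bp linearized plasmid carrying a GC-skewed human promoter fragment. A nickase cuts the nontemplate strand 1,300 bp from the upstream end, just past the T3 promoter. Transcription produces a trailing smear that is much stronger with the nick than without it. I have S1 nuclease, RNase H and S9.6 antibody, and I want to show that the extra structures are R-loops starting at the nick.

Most people would pretreat with RNase H and expect S1 sensitivity to disappear. That works on intact DNA, but your nick can reverse the outcome. The displaced strand can peel away and fold, apparently into ordinary hairpins. Once the RNA is gone, this flap may be slow to return, leaving bare template for S1 to cut. More cleavage after RNase H would therefore support your interpretation.

First, run the nontemplate sequence beyond the nick through a DNA folding program. Stronger folding makes forks more plausible, although there is no established cutoff. Confirm that nicking is nearly complete by checking conversion of supercoiled plasmid to open circles before linearizing.

Next, find an S1 dose that scarcely touches nicked, untranscribed DNA. Cutting opposite a bare nick would otherwise mimic your diagnostic band.

Prepare nicked and unnicked DNA, each transcribed and untranscribed. Divide each preparation among no enzyme, S1 alone, RNase H alone and both. Above all, put the two enzymes in together, so S1 is present when gaps open. If you also try sequential digestion, vary the delay and keep the simultaneous tube for comparison.

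Run a native gel. Your upstream product should be sharp at 1,300 bp. The downstream product is 4,200 − 1,300 − h, where h is hybrid length, so hybrids of 100–200 nucleotides give a well-separated smear around 2,700–2,800 bp. Both should be strong only in the nicked, transcribed, doubly digested sample, with plenty of full-length DNA remaining. S1 alone should mostly clear the trailing material, and unnicked DNA should break very little.

Finally, verify hybrid removal through loss of the S9.6 supershift. If you can get atomic force microscopy time, look for forks or blobs surviving only on nicked molecules. This behavior rests on qualitative evidence from one region, so let these controls decide whether your insert shares it.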